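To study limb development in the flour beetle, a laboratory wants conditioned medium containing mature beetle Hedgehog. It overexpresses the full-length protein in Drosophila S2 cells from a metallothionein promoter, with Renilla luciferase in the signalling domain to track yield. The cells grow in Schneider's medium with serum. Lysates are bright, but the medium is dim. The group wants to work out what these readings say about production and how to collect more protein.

Hedgehog starts as a precursor that cleaves itself using cholesterol as a reactant. Uncleaved molecules stay largely in the endoplasmic reticulum, where their luciferase still counts towards the lysate signal.

Let U be cellular precursor, C cellular cleaved protein, and X released protein. Assume that the forms are equally luminescent and only cleaved protein leaves. The measured ratio is then

R = medium activity/lysate activity = X/(C + U).

Defining f = C/(C + U) gives

R = f × (X/C).

Dim medium can therefore mean either poor release of mature protein or little maturation. If half the cellular protein is precursor, R understates X/C twofold. Dividing by f corrects that estimate, but recovering the lost product requires more cleavage. S2 cells cannot make sterols, and serum may not meet the demand of overexpression, so the main remedy is to supply cholesterol.

1. After transfection, add water-dispersible cholesterol to complete medium at 0, 0.5×, 1× and 2×. For a 250× stock, 1× is 4 µL per mL. Include carrier alone if possible, since it may affect release.

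2. Maintain each dose at every medium change for five days. Induce for 36 hours in fresh medium containing the same dose and 100 µM copper sulfate.

3. Treat a truncated HhN reporter identically, and monitor health with cytoplasmic firefly luciferase.

4. Blot lysates for the tagged signalling domain, identify both forms from their predicted sizes, and calculate f.

5. Measure R. A cholesterol shortage is indicated if f and R rise for the full-length protein while R for HhN does not.

6. Produce the medium at the lowest dose where f levels off and cells remain healthy. Record the dose, f and R together.

The evidence for supplementation comes from fly Hedgehog fusions. A gain for the beetle protein is plausible, and this pilot will show whether it occurs. Cleavage alone does not establish that the product is palmitoylated.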